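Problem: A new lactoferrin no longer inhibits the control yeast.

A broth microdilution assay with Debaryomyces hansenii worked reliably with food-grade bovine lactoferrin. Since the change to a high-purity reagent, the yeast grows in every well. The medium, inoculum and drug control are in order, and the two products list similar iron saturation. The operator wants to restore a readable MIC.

This pattern can arise when a fragment-rich powder is replaced by largely intact protein. The two bind similar amounts of iron, yet the intact product can be around 16-fold weaker, even when stripped to a lower saturation than the powder. Potent fragments are the likely cause, though the evidence is correlational and covers few products.

First compare both lots on SDS-PAGE, loading 100 μg as well as 2 μg so that minor fragments show. Confirm extra bands by MALDI-TOF.

Next retest both in three states: untreated, depleted (one day of dialysis against pH 3 citrate, then one against water), and loaded (two irons per protein as ferric nitrilotriacetate, then dialysis). Verify iron and protein concentrations, and begin dilutions at 1,024 μg/ml. A gap of several dilutions between depleted portions points to the source, in which case choose replacement lots by fragment profile and measured MIC.

The powder may stay active after dialysis and fail after loading. Neither outcome excludes fragments, since dialysis may retain them and iron may limit peptide release. Assay size fractions to establish their role.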